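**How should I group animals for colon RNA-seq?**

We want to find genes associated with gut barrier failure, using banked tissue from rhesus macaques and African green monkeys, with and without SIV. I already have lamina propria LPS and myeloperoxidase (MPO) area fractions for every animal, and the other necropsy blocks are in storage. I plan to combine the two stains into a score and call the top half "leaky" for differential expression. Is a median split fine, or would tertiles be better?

**Best answer:** Either split is likely to put healthy green monkeys in your leaky group, so your gene list would partly describe species differences. Their colons normally carry more LPS and MPO than healthy rhesus colons, overlapping some chronically infected rhesus, even though the lining is unbroken and peripheral nodes are nearly free of LPS. Those stains also pick up retained material and resident cells.

Rebuild the labels before sequencing:

1. Express each marker as a difference from the uninfected mean for that species, and compare it with the spread among those controls.
2. Trace three or four stitched stretches of claudin-3-stained epithelium at 100×, and record the percentage of length damaged.
3. Stain axillary nodes for LPS-core and E. coli.

Call an animal leaky when staining exceeds its species' baseline, the epithelium has breaks, and microbial products have reached the node. Check the labels against plasma LPS and soluble CD14, then test expression within species. You may end up with no leaky green monkeys, in which case you should not force a split among them.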